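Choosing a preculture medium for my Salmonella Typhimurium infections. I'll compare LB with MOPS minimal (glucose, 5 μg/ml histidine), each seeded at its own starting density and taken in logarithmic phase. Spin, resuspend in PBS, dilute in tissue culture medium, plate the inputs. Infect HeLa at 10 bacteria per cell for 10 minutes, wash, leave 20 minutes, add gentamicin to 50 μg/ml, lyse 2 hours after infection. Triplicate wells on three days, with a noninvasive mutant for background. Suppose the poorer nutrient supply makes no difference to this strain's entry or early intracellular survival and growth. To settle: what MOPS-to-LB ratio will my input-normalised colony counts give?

My readout is gentamicin-protected colonies divided by colonies added. If the poorer nutrient supply leaves entry, survival and early growth unchanged, a ratio far from one would need some other difference between the precultures.

The first candidate I think of is their state at harvest. A ten-minute infection depends on bacteria that are already motile and expressing the SPI-1 invasion system, and that expression varies with density and aeration even within logarithmic growth. Comparing a very early log culture with a late one could shift invasion severalfold. However, separate seeding densities are a sensible way to bring slow and fast cultures to a comparable stage together, and nothing here suggests a mismatch. The media also differ in salt and buffering, which can influence SPI-1, but both are of moderate osmolarity and start near neutral pH, so I have no firm basis for predicting a large shift.

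Next I wonder about the dose. Cells grown in minimal medium are smaller, so equal optical densities can contain different numbers, perhaps by roughly twofold. Plating each input corrects for this provided that uptake is about proportional to dose. With ten bacteria per cell and only ten minutes of contact, I doubt saturation would leave much residual error. Both inocula also pass through PBS into the same tissue culture medium, so the HeLa cells and the gentamicin see practically identical conditions, and the noninvasive mutant will reveal any appreciable extracellular background.

On the stated supposition, I expect a MOPS-to-LB ratio of about 1. Slower growth in the MOPS flask changes how long the preculture takes, but it should not change the fraction of the input recovered at two hours.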